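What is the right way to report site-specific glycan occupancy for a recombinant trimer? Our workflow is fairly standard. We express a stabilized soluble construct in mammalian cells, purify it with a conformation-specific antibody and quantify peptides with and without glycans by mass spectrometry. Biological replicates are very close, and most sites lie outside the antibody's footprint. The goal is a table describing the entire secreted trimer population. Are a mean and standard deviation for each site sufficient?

Best answer: For that table, you need a sample prepared by tag capture and size exclusion. Your standard deviations show how reproducibly you measure the molecules that the antibody accepts, but say nothing about those it leaves behind.

Conformation- or glycan-dependent capture can raise apparent occupancy at some sites by roughly 20 percentage points or more. Sites outside the footprint are vulnerable too, because the antibody keeps or loses each molecule as a whole. Stabilizing the construct does not rule this out. A link between absent glycans and imperfect folding is a plausible cause, but has not been established.

First, be sure you need the entire population. If the antibody eluate is what you will actually use, keep your existing numbers.

Otherwise, make a tagged construct in two or more independent productions. Purify a portion of each harvest with the antibody and another through the tag. Tags bring along monomers and dimers, so take the trimer peak from a sizing column and inspect it by native gel. The right size is no guarantee of a native fold.

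Next, give both preparations the same digestion, acquisition and processing. At each site, divide the glycosylated signal by the combined glycosylated and unglycosylated signals. Ask whether the gap between routes exceeds the scatter between productions, one site at a time. Most sites may agree, making a whole-protein average falsely reassuring. Enter the tag-purified values in your table and identify the route wherever you show data.

You can also test the accounting by measuring flow-through trimers. Overall occupancy should be f × bound occupancy + (1 − f) × unbound occupancy, with f being the share of trimers captured.

If new material is impossible, title the table "antibody-purified trimer" and note that vacancy in the full population may be considerably greater. Avoid a blanket adjustment, because the supporting evidence is slim and a glycan-hindered antibody could bias downward. Either way, you are not counting protein destroyed before secretion.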